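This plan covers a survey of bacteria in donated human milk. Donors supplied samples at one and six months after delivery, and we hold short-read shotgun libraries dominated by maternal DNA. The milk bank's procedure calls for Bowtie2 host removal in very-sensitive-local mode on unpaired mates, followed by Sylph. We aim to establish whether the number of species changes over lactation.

Process every library at two filter stringencies and estimate the change over lactation under each. In nasal material, the bank's settings can lower species counts by about two-thirds compared with default filtering. Whether milk behaves similarly is uncertain, so the loss must be measured here. Stable composition or good recovery of simulated viruses would not settle it, because mainly rare bacterial calls disappear.

Starting from securely retained inputs, align to T2T-CHM13 once with end-to-end defaults and once with the bank's settings. Discard a pair whenever either mate aligns. Hold the Sylph database and parameters constant, and tabulate 1 − (sensitive richness / default richness) for each sample, alongside Shannon diversity and evenness.

Fit the within-donor time comparison separately to each version and publish both. A trend seen in only one will be described as filter-dependent. The larger count is not necessarily better, since stringent filtering could be eliminating either real bacteria or false calls from maternal DNA. Investigate key losses by aligning discarded reads to both genomes, and release only the stringently filtered files.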